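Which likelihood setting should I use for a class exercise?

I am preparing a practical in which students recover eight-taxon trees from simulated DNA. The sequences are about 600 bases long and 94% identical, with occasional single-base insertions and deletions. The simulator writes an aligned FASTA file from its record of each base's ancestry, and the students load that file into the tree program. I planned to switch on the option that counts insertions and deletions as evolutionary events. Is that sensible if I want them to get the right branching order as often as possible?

Yes, switch it on.

There is a similar situation in which I would say no. An indel model assumes that all the residues in a column are homologous, and it allows at most one insertion per column. Aligners such as ClustalW tend to squeeze separate columns together, so the model has to explain those columns with events that never happened. Even at 94% identity, that can cost it its whole advantage in topology and put it slightly behind treating gaps as missing data.

Your students, however, load the alignment written from the simulator's own ancestry record. No aligner has guessed at any column, so the homology is correct by construction. Your indels are also one base long, which suits a model that treats columns independently. The gaps are therefore real evidence, and ignoring them would waste it.

Set up the practical like this:

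1. Hand out the aligned files as they are, and tell the students to keep the gaps in place.
2. Keep the simulator's indel length at one. The model counts a longer gap as several events, which can remove the benefit even in a perfect alignment.
3. Choose a substitution model that matches the simulation, enable the indel model, and run the maximum-likelihood search.
4. Compare each inferred unrooted topology with the generating tree, and record the fraction that match.
5. If you also want to mark branch lengths, scale both trees to a mean branch length of one before calculating the branch score distance.

Expect a worthwhile improvement over ignoring gaps, very roughly a sixth in relative terms, although the size will depend on your trees and rates. Some students will still get a wrong tree, because a short internal branch may carry few changes of any kind. Your plan can go ahead unchanged.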